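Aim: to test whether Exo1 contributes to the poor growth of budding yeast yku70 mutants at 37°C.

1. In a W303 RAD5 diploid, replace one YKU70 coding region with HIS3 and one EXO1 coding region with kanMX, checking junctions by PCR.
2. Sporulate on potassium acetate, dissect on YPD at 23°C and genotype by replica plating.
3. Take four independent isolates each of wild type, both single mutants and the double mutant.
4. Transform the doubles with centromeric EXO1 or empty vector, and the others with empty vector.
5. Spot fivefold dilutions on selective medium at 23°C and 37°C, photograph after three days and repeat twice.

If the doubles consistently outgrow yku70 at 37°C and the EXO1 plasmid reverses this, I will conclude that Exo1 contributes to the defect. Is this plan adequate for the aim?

The main question is whether the cells reach the spotting plate with the defect you want to test still intact. A spore lacking Yku70 loses telomere end protection, and its telomeres shorten over the following divisions. At 23°C it tolerates this, whereas at 37°C single-stranded DNA accumulates at chromosome ends and triggers checkpoint arrest. Your strains stay heterozygous until sporulation and are dissected at the permissive temperature, so there is little selection for suppressors beforehand. Four independent isolates should expose any unusual clone.

Timing could matter, because freshly germinated mutants inherit telomeres from the diploid and might initially look healthier. However, forming a spore colony, then a transformant colony and then a culture takes several dozen generations as a rough estimate, which should let the phenotype develop. All genotypes undergo the same transformation, so their histories are comparable. Any brief transformation heat shock is also unlikely to select survivors, since the defect needs sustained growth at high temperature.

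Once spotted, yku70 cells may divide several times before arresting, making dense spots look deceptively healthy. Fivefold dilutions and three days of growth should separate that residual division from continued colony formation. The 23°C plates control for loading, and the exo1 single mutant shows whether losing Exo1 improves growth at 37°C regardless of Ku.

Excess Exo1 from the plasmid could be harmful in itself and mimic complementation. A centromeric vector keeps copy number low, however, and general toxicity should also show at 23°C. Selection maintains the plasmid, while empty vectors put every strain on the same medium. Reversal by EXO1 also argues against a linked mutation or an effect of kanMX on a neighbouring gene.

I am fairly confident that none of these risks undermines the experiment, and I would go ahead as planned. Consistent suppression that the plasmid reverses would support your conclusion that Exo1 contributes to the growth defect, which is appropriately worded because it does not claim a particular mechanism.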